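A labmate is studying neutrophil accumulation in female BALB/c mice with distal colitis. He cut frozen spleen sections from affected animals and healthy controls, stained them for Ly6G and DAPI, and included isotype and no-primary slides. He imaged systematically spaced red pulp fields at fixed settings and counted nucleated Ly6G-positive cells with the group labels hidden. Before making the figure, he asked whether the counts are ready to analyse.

Go ahead and compare the groups with the Ly6G counts you have, using one value per mouse. The marker needs extra care in sections of mouse colon, where distal colonocytes express it strongly even in health. Counting there requires an independent neutrophil marker and removal of epithelial cells from the tally. Although your animals have colitis, the sections are spleen, which contains no colonocytes. Ly6G remains a standard neutrophil marker there, and an epithelial stain would add nothing.

For each animal, sum the positive cells and divide by the total red pulp area examined. Keep the threshold consistent, check that the control slides show little background, and look over a few detections for ring-shaped or lobed nuclei. In crowded fields, make sure that touching cells have been separated properly.

Plot the individual mice and label the axis as Ly6G-positive neutrophils per square millimetre of red pulp. Spleens can enlarge during colitis, so describe the result as a density, which may change differently from the total number in the organ.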